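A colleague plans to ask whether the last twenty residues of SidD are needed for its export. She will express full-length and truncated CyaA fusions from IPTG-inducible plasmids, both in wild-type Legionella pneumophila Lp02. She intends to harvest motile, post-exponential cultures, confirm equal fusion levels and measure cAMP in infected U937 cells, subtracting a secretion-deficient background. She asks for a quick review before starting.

Harvest age becomes a problem when export is compared between wild type and ΔicmS, because only the mutant loses DotL in stationary phase. That comparison calls for early induction and a late exponential harvest. Here, both constructs are in Lp02 with its adaptors intact, so DotL stays constant on both sides. SidD's own reliance on IcmSW does not change that. Motile, post-exponential cultures are the right material, and her blot covers any difference in abundance caused by the truncation. She should run the experiment as planned.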